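Pinning down an uncertain part of a model pushes its error into the parts that can still move.

Muscle imagers infer fibre width from how much cell membranes hinder the movement of water. If they fix water's unhindered diffusion too high, the hindrance seems greater than it is, and the calculation returns narrower fibres. The resulting maps remain entirely plausible.

Psychologists find that remembered dot positions drift toward certain regions of a picture. A model told to find four attracting points will find four, even if there are more, merging neighbours and misplacing them to fit. In neither case does the output announce the faulty premise.

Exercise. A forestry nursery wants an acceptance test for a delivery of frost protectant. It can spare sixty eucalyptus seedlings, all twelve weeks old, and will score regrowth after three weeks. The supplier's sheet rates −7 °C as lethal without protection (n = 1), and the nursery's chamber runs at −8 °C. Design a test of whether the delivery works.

Solution. The sheet offers a ready-made constant, zero untreated survival, comparable to the diffusion rate or the count of four. The quantity left to move is the product's efficacy. If some seedlings withstand the frost unaided, efficacy comes out too high, and an inactive delivery could pass.

Begin by asking what supports the constant. When all n untreated subjects die, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n), which is 95% for a single seedling. An extra degree of cold is no verification, since a slightly harsher repeat can leave half alive.

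Size the test for surviving controls, taking 50% as a planning value only. Detecting a rise to 90% with 80% power needs about 26 per group, so randomise thirty to each and freeze them together. Accept the delivery if treated seedlings significantly outlive these controls by Fisher's exact test. A few survivors beside one dead control must not count as a pass.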